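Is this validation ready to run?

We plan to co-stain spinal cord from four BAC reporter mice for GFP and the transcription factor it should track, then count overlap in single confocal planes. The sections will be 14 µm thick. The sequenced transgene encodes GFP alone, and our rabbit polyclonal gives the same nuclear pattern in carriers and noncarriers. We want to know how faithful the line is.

Best answer: You are confirming one signal with another, which fails if a single fault can produce both. Two blood culture stains can miss the same yeasts, possibly because neither sampled drop contains any.

In reporters, the corresponding fault is leftover native sequence fused to GFP. The antibody then binds the reporter, and overlap is guaranteed. That requires native epitopes in the transgene's product. Yours encodes none, and carrying it leaves the staining unchanged.

So go ahead with the co-stain. For each mouse, divide the double-positive count by all GFP-positive cells to get specificity, and by all antibody-positive cells to get coverage.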